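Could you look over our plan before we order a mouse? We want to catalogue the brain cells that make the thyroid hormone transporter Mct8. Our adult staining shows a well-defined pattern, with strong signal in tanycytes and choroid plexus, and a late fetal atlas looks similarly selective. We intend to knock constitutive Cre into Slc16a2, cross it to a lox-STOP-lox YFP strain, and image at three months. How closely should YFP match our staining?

First trace Slc16a2 through embryo transcriptomes, one stage at a time: oocyte, zygote, each cleavage stage, morula, blastocyst, implantation and the days just afterward. Don't stop at the blastocyst. Your gene peaks around day 5.25, which is probably why constitutive Cre at this locus spares blastocysts yet marks virtually every cell by midgestation. That timing is inferred from separate expression data, but I would expect YFP nearly everywhere.

Your staining shows which cells make Mct8 now, while YFP will also mark all cells whose ancestors expressed Cre. Even a clean direct reporter in adults misses that history. BCMA has the same problem: it is confined to antibody-secreting cells in adults, but is transcribed in 4- to 8-cell embryos, and its constitutive Cre labels the whole animal.

Order CreERT2 instead, induce in adults, and keep uninduced controls. This can give specific labeling at Slc16a2, though your line needs its own validation. Before expanding, compare brain, blood and another organ from the first litter with those of Cre-negative reporter littermates.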